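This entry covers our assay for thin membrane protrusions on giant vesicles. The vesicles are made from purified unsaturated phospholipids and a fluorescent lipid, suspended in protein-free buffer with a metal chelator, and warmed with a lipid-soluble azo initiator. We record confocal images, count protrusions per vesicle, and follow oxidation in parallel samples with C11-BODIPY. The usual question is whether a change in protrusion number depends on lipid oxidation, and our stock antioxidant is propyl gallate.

Use propyl gallate as an ordinary inhibitor in this assay. It can mislead in starved living cells, where it probably converts extracellular superoxide into H₂O₂ and so strengthens a signal for filopodia. Those experiments need catalase and added H₂O₂ to establish the cause. Our vesicles contain no oxidases, actin, or signaling proteins. Their oxidation proceeds through lipid radical chains, which propyl gallate interrupts.

1. Divide one vesicle preparation into four samples, receiving vehicle, initiator, propyl gallate, or both reagents. A shared preparation keeps batch differences out of the comparison, and the antioxidant-only sample reveals direct effects on the membrane.
2. Add propyl gallate before the initiator, trying several concentrations on the first run. It limits new oxidation but cannot repair lipids that are already damaged.
3. Match solvent, osmolarity, temperature, and incubation time across the samples. Each of these can change vesicle shape by itself.
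4. Image with the same low illumination throughout, because excited dyes can oxidize lipids.
5. Check the C11-BODIPY samples to confirm that the antioxidant reduced oxidation. Otherwise, an unchanged protrusion count could simply mean that the dose was too low.
6. Score coded images for number and length separately, since a treatment may affect only one.
7. Provided the initiator clearly changes the count, calculate the fraction inhibited as (initiator − initiator with antioxidant) / (initiator − vehicle). Use the means from each independent preparation, because vesicles in one chamber share the same handling.
8. Read the outcome at face value. If propyl gallate prevents both oxidation and the shape change while doing little alone, the result supports dependence on lipid oxidation. If oxidation is blocked and the shape change persists, look for another cause.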